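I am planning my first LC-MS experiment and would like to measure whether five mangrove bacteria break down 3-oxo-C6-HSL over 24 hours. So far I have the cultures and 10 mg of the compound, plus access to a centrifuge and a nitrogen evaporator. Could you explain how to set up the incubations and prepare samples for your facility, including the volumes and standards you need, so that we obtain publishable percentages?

I would compare each strain with cell-free controls in buffered medium, then extract with ethyl acetate and quantify against an internal standard. I'm not attached to your facility, so confirm vials, solvent and volume with them, but the following is typical.

Dissolve 2.13 mg in 1 mL acetonitrile for a 10 mM stock and store aliquots at −20°C. Grow three independent cultures per strain, wash, and resuspend at OD600 0.5 in medium of suitable salinity with 50 mM MOPS or MES at pH 6.5. Buffering matters because this compound hydrolyses quickly in alkaline medium. Add 6 µL stock to 3 mL for 20 µM and shake at growth temperature. Include triplicate cell-free and heat-killed controls, plus each strain without AHL. Sample at 0, 6 and 24 hours, and measure the final pH.

Spin each sample cold, take 500 µL supernatant and add 2.5 nmol internal standard, ideally deuterated 3-oxo-C6-HSL, although C7-HSL is a cheaper option. Immediately extract twice with 500 µL ethyl acetate containing 0.1% acetic acid. Dry the pooled upper layers under nitrogen at room temperature and freeze. Redissolve in 500 µL of 20% acetonitrile with 0.1% formic acid, spin, and submit 100 µL in insert vials.

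Supply seven calibrants spanning 0.1 to 25 µM, extracted from medium in the same way, along with blanks, low and high QCs and some pure stock for tuning. Send a few pilot samples first, since sensitive instruments may need a further 10 to 100-fold dilution.

Include 0 and 24 hour cell-free samples in that pilot, especially with seawater-based R2A or casamino acids media. These alone can abolish the C6-HSL signal in a biosensor assay, though it is unclear whether the compound is destroyed. If much of yours disappears despite buffering, keep the medium for growth and incubate washed cells in phosphate-buffered saline at pH 6.5, with extra salt if needed, checked the same way.

Calculate percentage degradation as 100 × (1 − culture concentration / cell-free concentration at the same time), reporting the mean, standard deviation and abiotic loss. Freeze spare supernatant too, because signal recovered after a night at pH 2 indicates ring opening, which reviewers often ask about.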